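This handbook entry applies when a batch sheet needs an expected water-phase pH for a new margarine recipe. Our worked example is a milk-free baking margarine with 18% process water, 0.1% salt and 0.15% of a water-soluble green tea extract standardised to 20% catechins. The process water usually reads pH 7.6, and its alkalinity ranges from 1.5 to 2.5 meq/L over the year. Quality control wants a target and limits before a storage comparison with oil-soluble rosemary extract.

1. Find out what the whole powder contains. Ask for its carriers, acidulants and solution pH. Catechins last longest at about pH 4 or lower, so a low-assay product may have been acidified, and a little food acid can overwhelm our water's bicarbonate. Working from the catechins' pKa of about 8 suggests pH 6 to 7, which can be over two units too high.

2. Convert the dose to its strength in water, because that is where the powder dissolves. Here, 0.15% divided by 0.18 is 0.83%, or about 8.3 g/L.

3. Enter pH 4.3 as a provisional target. This much salt needs no correction, but allow roughly half a unit lower if 0.01% citric acid is also added. Expect the rosemary recipe to stay near the water's own pH. The target has a narrow basis in one product, whose acidification is unconfirmed. Other brands, purified catechins, highly alkaline water or milk solids may give far less change.

4. Dissolve the delivered lot in process water at 8.3 g/L and measure it. This step matters most, because the reading includes every ingredient, declared or otherwise. Never issue limits without it.

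5. Check the seasonal margin. Prepare 100 mL at the same strength in distilled water and, if it is below pH 4.5, titrate to 4.5 with 0.1 M sodium hydroxide. Each millilitre represents 1 meq/L. Whenever this demand exceeds the water's alkalinity, acid is left over and the pH should be below 4.5. Otherwise, expect a higher pH.

6. Verify the finished margarine, since other ingredients may contribute. Melt it at 80 °C until it separates, withdraw the water and read it at room temperature alongside a sample made without extract.

7. Add a control acidified to the tea recipe's pH to the storage comparison. Acidity alters metal solubility and catechin stability, so it can affect the ranking of antioxidants.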